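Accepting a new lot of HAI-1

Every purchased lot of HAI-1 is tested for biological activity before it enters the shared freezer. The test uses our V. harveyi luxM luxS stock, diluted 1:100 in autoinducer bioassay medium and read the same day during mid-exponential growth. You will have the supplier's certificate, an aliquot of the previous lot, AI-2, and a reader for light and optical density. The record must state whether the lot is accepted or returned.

Good HAI-1 can leave this strain nearly dark, at around 0.1% of the light from AI-2, because the receptors still lacking signals keep repressing luminescence. Judge a lot by how it boosts AI-2.

1. Confirm that the certificate specifies D-HAI-1, because the L-isomer is essentially inactive.

2. For each lot, prepare replicate wells of vehicle, 0.1 µM HAI-1, 0.1 µM AI-2 and both. Keep AI-2 low, because that is where a roughly twofold boost is expected.

3. Divide blank-corrected light by optical density to obtain R, so that growth differences do not pass for activity.

4. Accept the lot as active if R(both) reproducibly exceeds R(HAI-1) + R(AI-2) − R(vehicle). This does not establish concentration, since the boost saturates.

5. Compare lots only at matching read times. Overnight cultures accumulate their own CAI-1, which may explain their stronger HAI-1 responses, although that is unconfirmed.

6. Verify the boost with the previous lot before returning anything. Experience elsewhere is mixed, so the test must first work in our hands.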